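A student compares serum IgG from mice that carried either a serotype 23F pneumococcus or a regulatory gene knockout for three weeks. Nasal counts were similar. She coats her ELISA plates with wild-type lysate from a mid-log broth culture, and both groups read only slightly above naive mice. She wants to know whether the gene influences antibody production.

**What would most people try first, and why might it fail?**

They would use more concentrated serum. However, carriage antibodies arise against biofilm-like growth, and extra serum cannot supply antigens that broth cells lack.

**What should she do instead?**

She should test every serum on equal amounts of wild-type biofilm and broth lysate, after confirming strong biofilm formation with crystal violet.

**When is a null result credible?**

It becomes credible when the groups match on both coatings. Evidence across strains is sparse, so she must check her own.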